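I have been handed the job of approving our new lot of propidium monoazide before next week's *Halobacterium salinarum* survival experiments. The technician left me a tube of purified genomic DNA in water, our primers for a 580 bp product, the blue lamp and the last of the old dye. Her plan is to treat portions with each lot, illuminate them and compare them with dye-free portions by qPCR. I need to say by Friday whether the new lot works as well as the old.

Does this need the special handling that *Halobacterium* cells do? With cells in brine, I would expect poor suppression, because molar salt weakens the dye and the S-layer seems to obstruct it. I would then move them into 2 M NaCl with 15% sucrose and make spheroplasts with EDTA before staining.

But my tube holds naked DNA in water. There is no brine to interfere, no envelope to cross and no living cell to protect. The technician's plan will do as written.

I will prepare replicate portions with old dye, new dye and no dye, using 50 µM for both lots. All will get 10 minutes in darkness and the same light exposure on ice, followed by identical dilution and qPCR. For each lot, I will subtract the dye-free Ct from the treated Ct.

With this long product, I expect a delay of roughly a dozen cycles, so I need enough starting DNA to see that far. If the lots agree within replicate scatter, I will approve the new one. Next week's cell experiments will still need their own live and killed controls.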